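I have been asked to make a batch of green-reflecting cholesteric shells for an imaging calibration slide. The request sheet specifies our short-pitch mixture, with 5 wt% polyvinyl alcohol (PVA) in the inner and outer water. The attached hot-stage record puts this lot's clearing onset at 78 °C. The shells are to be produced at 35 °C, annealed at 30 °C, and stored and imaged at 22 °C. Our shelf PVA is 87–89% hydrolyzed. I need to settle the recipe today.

The warmest step is 35 °C, which is 43 K below clearing. These shells will be cholesteric from the moment they form until we discard them.

I check that because shells in 5 wt% PVA of 80–89% hydrolysis can burst within seconds of cooling from the isotropic phase back to the cholesteric. If we were producing them isotropic, or clearing them later, I would want at least 98% hydrolysis on both sides. This schedule contains no such transition, so the shelf grade is right. It is also more surface-active than the highly hydrolyzed grades, which helps during production.

The alignment should be fine too. With this PVA, anchoring starts turning from tangential toward normal only about 1.5 K below clearing. At our temperatures it stays tangential, giving the radial helices I need for even reflection.

I will therefore follow the ordinary procedure.

1. I will dissolve 5 g of the shelf PVA per 95 g of water, stirring and warming as needed, then cool and filter it. This solution will serve as both aqueous phases.
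2. I will bring the fluids to 35 °C and produce the shells, adjusting the flows until each encloses a single water droplet.
3. I will collect them in the same solution and cap the vial to limit evaporation.
4. I will anneal them at 30 °C, inspecting a few in reflection from time to time, until the color is uniform.
5. I will cool a small portion to 22 °C, confirm that the shells are intact and evenly green, and then mount the rest.

There is nothing to order. The recipe is 5 wt% of the 87–89% grade inside and outside, and I can start dissolving it this afternoon.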